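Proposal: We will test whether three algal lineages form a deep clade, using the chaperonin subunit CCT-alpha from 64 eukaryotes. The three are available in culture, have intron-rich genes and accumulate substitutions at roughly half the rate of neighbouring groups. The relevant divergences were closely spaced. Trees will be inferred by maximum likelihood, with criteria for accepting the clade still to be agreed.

Review: The focal lineages are set apart by rate as well as by their proposed history. When a statistic is sensitive to both an incidental difference and the one of interest, the first can masquerade as the second. Plant pathologists meet this when Arabidopsis families that keep their height under Verticillium infection look resistant despite more colonisation, probably because development time affects both traits.

Here, branch support is the healthy appearance, and substitution rate the unnoticed schedule. The likely error favours your hypothesis. When faster lineages attract each other, the slowest can remain as a well-supported group sharing only ancestral states. Evidence for this rests mainly on one protein, but a twofold contrast may suffice.

Please specify a ranking of divergence independent of the inferred tree. Count unique substitutions at almost invariant columns, and record where each of 100 random sequences attaches under parsimony, with 20 addition orders apiece. Exclude sequences or groups attracting at least 5%, and iterate about four times. Repeat both measures with only the slowest member of each remaining lineage, since close relatives hide each other's changes. If the algae rank lowest throughout, commit to reporting the clade as indistinguishable from artifact, and examine their intron positions for corroboration.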